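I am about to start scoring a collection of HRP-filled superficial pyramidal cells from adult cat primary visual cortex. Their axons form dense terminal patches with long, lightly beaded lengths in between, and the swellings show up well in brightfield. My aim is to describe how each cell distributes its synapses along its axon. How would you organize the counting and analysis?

Standard practice treats every swelling as a synapse, which credits the lengths between patches with almost twice their real output. Only a little over half of their swellings are synaptic. The others are vesicle-free bulges containing mitochondria, and brightfield cannot reliably tell you which is which.

Build your score sheet around that difference. Before counting, divide each axon into branched, bouton-rich patches and straight connecting lengths, and give each its own column. Fix an inclusion threshold and note sizes as you go, because many connecting swellings are tiny.

For synapse estimates, take the patch column at face value and multiply the connecting column by 0.55. Only then calculate densities or percentages. Rerun the analysis at 0.4 and 0.7 to see whether your conclusions hold.

The multiplier comes from very little material. If you can arrange electron microscopy, preselect swellings across your size range in both compartments of several cells. Follow each through serial sections, and find what proportion of all those selected have vesicles and a postsynaptic density. Compare cells before combining them, and then substitute your own proportions.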